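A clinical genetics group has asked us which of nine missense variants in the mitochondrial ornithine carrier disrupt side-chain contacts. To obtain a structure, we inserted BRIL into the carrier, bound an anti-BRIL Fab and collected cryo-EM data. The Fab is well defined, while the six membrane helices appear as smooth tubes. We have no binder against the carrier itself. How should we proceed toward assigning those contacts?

Each particle is oriented mostly by its strongest feature, here the Fab. If the BRIL junction bends, the carrier lands somewhere different in every aligned image, and averaging removes its side chains. Assigning contacts therefore calls for a stiffer attachment.

A nanobody seated directly on a short loop can provide one. Uncoupling protein 1 shares your fold and has a published nanobody against its loop between helices 4 and 5. If your matching loop is similar in length, variable among orthologs and dispensable, swap in that whole segment, roughly 20 residues, in register and without linkers. Copy the adjacent supporting residues too.

The nanobody is small, so enlarge it. Give it the Fab-contacting framework residues of TC-Nb4, add NabFab and the anti-Fab elbow nanobody, and check that all four proteins coelute.

This has been shown for only one carrier, so test expression and transport against wild type and inspect the helices in pilot data. Use your coarse BRIL map to check the overall conformation, and interpret no variant within the graft.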